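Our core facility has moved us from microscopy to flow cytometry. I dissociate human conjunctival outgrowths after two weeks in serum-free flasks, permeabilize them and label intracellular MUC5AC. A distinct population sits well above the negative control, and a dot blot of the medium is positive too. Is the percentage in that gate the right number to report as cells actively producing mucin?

Report it as cells containing MUC5AC. A cytometer detects leftover stores just as a microscope does, and cells can keep releasing mucin after the transcript disappears.

To test production, freeze uncultured epithelium from each donor and compare it with outgrowths at days 7 and 14. Follow MUC5AC mRNA by RT-qPCR and the high-molecular-weight smear by western blot. Alongside these, track cellular and released mucin, normalized to protein over matched intervals. All four should hold up. If transcript is absent despite good controls, even a bright gate cannot justify calling the cells active.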